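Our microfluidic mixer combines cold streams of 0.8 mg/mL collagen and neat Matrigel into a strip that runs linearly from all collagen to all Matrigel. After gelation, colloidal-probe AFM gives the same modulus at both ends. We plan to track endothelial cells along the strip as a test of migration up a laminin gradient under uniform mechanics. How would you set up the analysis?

Map the modulus along the whole strip, in at least three strips, before interpreting any tracks. Expect it to hold to about 25% Matrigel, drop below both ends around 50–75%, and then recover. Each stream dilutes the other, stiffness falls faster than concentration, and the sparse collagen loses connections that thinned Matrigel cannot replace. These positions are only lightly established, so rely on your map. Overlay the tracks on it, and treat movement into or out of the soft zone as a possible response to stiffness and connectivity as well as laminin.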